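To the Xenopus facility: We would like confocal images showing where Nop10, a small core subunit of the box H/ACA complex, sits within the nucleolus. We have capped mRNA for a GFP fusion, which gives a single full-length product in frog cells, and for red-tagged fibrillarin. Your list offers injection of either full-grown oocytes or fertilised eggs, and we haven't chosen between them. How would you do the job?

Free GFP cleaved from so small a protein would be the usual concern, but your single full-length product answers that.

What matters more is whether the protein is made before or after its destination is assembled. A late arrival can only mark a structure that still admits new copies. Parts of a stable core may be replaced so rarely that the structure stays unlabelled, although it is full of the native protein.

Oocytes are tempting for their large nucleoli, but those are built before we inject. Tagged Nop10 enters the oocyte nucleus without detectably accumulating in them, and the same is true of dyskerin, whereas their partners Gar1 and Nhp2 concentrate there. The probable reason is that existing cores hold on to their subunits. You could end up with beautiful fibrillarin images and a misleading impression that Nop10 is nucleoplasmic.

We suggest piloting embryos alongside oocytes. Embryos work for dyskerin, but that is not established for Nop10, so the pilot must decide. We would give embryos 100–500 pg at the one- or two-cell stage and image them the next day, after gastrulation. Oocytes would get about 1 ng and one to three days. With fibrillarin as the positive control in both, we would measure background-subtracted nucleolar over nucleoplasmic intensity in unwashed nuclei, and take your final images only in a system where Nop10 clearly exceeds one.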